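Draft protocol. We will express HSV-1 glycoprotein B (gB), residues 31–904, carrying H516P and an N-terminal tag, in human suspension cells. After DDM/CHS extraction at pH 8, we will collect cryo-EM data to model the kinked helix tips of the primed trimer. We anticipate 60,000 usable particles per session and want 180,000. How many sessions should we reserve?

Comments. The count relies on a mutation that excludes one conformation, and such changes can also exclude others built on the same structure. That matters when the wanted form needs what was disrupted. Closed prefusion gB shares straight central helices with postfusion gB, probably explaining why H516P eliminates both. A closed-state project would therefore need wild type, at about 80% closed, or the uniformly closed S392C/A527C disulfide variant.

This protocol, though, seeks the primed trimer, which has no need of a straight helix. H516P gives an entirely primed population, so the estimate needs no discount for other states.

1. Keep H516P, and express and extract it as drafted.
2. Screen grids for ice quality and particle density as usual.
3. Reserve three sessions of 60,000 particles each.
4. Pool the data, refine, and model the primed helix tips.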